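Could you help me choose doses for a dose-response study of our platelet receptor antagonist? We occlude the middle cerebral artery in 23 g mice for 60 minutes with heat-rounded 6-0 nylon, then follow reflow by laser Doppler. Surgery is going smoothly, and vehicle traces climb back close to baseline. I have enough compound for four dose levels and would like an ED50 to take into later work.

Coat your filaments with collagen before choosing any doses. After rounding the tips, dip them repeatedly in aggregometry-grade fibrillar collagen at 1 mg/ml and air-dry, targeting about 5 µg apiece.

Your controls already reperfuse so well that even a potent antagonist could give a flat curve and a meaningless ED50. Collagen activates platelets and should hold reflow at around a third of baseline, giving the doses room to separate. Evidence for this is limited, so confirm a lasting deficit against uncoated filaments in vehicle animals, then run all four doses with coated ones.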